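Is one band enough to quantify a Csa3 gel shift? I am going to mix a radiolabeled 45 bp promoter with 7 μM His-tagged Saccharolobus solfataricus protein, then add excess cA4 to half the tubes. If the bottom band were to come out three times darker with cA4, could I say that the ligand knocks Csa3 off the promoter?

Micromolar Csa3 precipitates with DNA and keeps it out of the gel, so no. The ligand darkens the bottom band while the faint complex remains, probably by keeping more probe dissolved. Put similar-length unrelated DNA through the same treatment and expose the whole gel. Count complex separately from well and missing signal, always relative to the DNA-only lane. Then spin out the precipitate, check the remaining concentrations, and measure Kd with and without cA4. Say it knocks Csa3 off only if promoter binding weakens beyond replicate error and any effect of a nonbinding analogue.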